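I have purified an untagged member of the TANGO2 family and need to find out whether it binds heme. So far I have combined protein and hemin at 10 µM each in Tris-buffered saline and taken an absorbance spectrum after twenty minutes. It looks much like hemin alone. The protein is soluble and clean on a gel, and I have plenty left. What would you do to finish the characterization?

Test time and reductant before titrating or calling this negative. Hemin is ferric, and these proteins can take over four hours to develop a Soret peak with it. Dithiothreitol (DTT) can make that peak earlier and larger.

Repeat your mixture with and without 5 mM fresh DTT, at 20 °C in darkness. Scan immediately, at thirty minutes and hourly for six hours. Subtract equally aged, buffer-corrected hemin-only and protein-only controls for each condition, and watch near 412 nm. The timing evidence is thin, so let your own plateau set the titration's incubation.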